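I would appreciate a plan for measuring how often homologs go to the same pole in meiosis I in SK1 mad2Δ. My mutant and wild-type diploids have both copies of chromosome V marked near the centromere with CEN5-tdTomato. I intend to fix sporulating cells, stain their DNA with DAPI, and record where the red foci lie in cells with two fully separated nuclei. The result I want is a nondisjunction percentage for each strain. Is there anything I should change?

Your design can stay as it is. The scoring problem in SK1 mad2Δ concerns timing: these cells, like mad1Δ, often release Cdc14 before their kinetochores split, and they are slow to reach splitting after prophase exit. That matters when someone uses Cdc14 to date anaphase I. You will be reading chromosome positions after the nuclei have divided, and those positions do not depend on which moment is called anaphase onset.

1. Sporulate the two strains side by side in the same batch of medium, so that they differ only in genotype.
2. Take samples across the period of the first division, and use DAPI to find those rich in binucleate cells. Sample both cultures broadly, since their peaks need not coincide.
3. Fix the cells briefly, and make sure that the red foci remain easy to see.
4. Collect z-stacks through the whole depth of each cell. A focus missed above or below the focal plane could make a normal division look faulty.
5. Conceal the strain names, and select cells with two clearly separate DNA masses before looking at the red channel.
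6. Score signal in both nuclei as normal homolog segregation, and signal in only one nucleus as nondisjunction. Two homologs in the same nucleus may appear as a single spot, so judge by which nuclei contain signal. Tally cells with no visible focus separately.
7. Divide the number of cells with signal in only one nucleus by the number of scorable binucleate cells, and multiply by 100.
8. Repeat with independent cultures, and give the counts and a confidence interval with each percentage.

You do not need a cohesin reporter or a movie to answer this question. Go ahead with the strains you have, and report the result as the frequency of chromosome V nondisjunction in meiosis I.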